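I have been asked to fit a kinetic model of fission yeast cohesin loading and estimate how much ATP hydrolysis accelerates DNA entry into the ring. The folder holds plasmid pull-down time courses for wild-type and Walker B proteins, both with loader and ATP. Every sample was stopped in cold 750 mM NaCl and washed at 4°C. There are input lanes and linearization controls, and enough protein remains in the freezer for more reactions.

First I need new samples whose washed beads have spent 60 minutes at 32°C in 500–750 mM NaCl without nucleotide. That strips out the intermediate in which loader and cohesin surround DNA before hydrolysis, while leaving most finished complexes bound. The existing curves count both species, and the digests cannot help because a cut plasmid slides out of either. Fitting them could assign the mutant an entry rate that really describes gripping, making hydrolysis seem unimportant.

At each time point I will warm half the beads and leave half on ice, then rewash and elute. My product variable will be warm-retained DNA, doubled and divided by input, with no-nucleotide reactions setting the baseline. Cold minus warm only approximates the intermediate, since some loaded complexes may also be lost.

The hour is known to work for fission yeast proteins, but it is not an established optimum for this mutant. I will vary the incubation first and confirm that mutant retention levels off while wild-type retention persists. Then I can fit rates.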